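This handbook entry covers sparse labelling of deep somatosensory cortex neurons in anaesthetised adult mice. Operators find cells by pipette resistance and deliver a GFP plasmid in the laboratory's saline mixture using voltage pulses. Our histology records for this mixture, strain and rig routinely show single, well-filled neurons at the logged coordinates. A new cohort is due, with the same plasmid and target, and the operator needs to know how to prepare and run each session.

A resistance rise shows that the tip has met something, but only later expression shows that DNA entered a surviving cell. This matters when establishing blind electroporation in mice, because saline can give good contacts without labelling, making potassium gluconate internal solution the default for a new setup. Our histology already shows expression with saline in this exact preparation, so continue using it.

1. Prepare the usual saline mixture with plasmid at our established concentration. Add fluorescent dye and filter, so that blockages are both visible and less frequent.

2. Insert a 4–12 MΩ pipette at about 150 mbar to keep its tip clean. At search depth, reduce to 15 mbar to avoid pushing cells away.

3. Move forward at 2 µm per second until consecutive readings climb to 8–10% above baseline. This is close enough, and there is no need to press harder.

4. Let off the pressure without suction. A further increase suggests good contact. After a sharp drop, clear the tip and resume searching.

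5. Watch for spikes for 1–2 minutes. Probe a quiet contact with single 2–5 ms pulses of 10–200 nA, because silence alone does not rule out a neuron. Leave any contact that never fires.

6. Apply the established pulse settings. If a starting point is needed, use about −12 V with 0.5–2 ms pulses at 50 Hz for roughly one second. Higher voltages can transfect adjacent cells.

7. Log each position and depth, keeping sites at least 200 µm apart so that labelled cells can be assigned to them.

8. Perfuse after 4–7 days, which allows time for expression.

9. Compare the first two or three brains with the log, as for any cohort. Lower the voltage if you see clusters, and use the laboratory's own yield to plan the remaining animals.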